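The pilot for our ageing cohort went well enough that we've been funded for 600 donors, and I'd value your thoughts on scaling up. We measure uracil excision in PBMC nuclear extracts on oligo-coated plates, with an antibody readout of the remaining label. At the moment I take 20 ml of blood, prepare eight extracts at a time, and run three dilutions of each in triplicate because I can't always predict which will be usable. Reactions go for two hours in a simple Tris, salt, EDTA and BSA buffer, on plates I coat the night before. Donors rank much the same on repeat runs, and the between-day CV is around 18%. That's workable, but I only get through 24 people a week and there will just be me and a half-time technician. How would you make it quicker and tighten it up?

I'd aim first to replace the three dilutions with one, and adding competitor DNA is the likeliest way to get there. An unpredictable usable dilution may just reflect donor range, but without competitor, apparent activity can fall above roughly 0.5 µg of extract per well, probably because DNA-binding proteins mask the substrate. Salt and BSA won't reliably prevent that. Check your pilot data: cleavage that falls or stalls well below completion as protein rises suggests masking, while a plateau near completion means substrate exhaustion.

1. Add 1 µg/ml herring sperm DNA to samples and standards. Test six varied donors at 0.25 to 10 µg protein, comparing 0, 0.1, 0.3 and 1 µg of this or poly(dI-dC) per well at the highest load. Keep the lowest dose giving proportional activity, unchanged standards and good recovery of spiked UNG. If donors still span too wide a range, use two dilutions.
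2. Try 30, 60 and 120 minutes, choosing the shortest time that puts most donors at 20 to 60% excision.
3. Move to one input in triplicate. That fits 24 donors per plate, with 24 wells for a purified enzyme curve, blanks and controls. Rerun only those out of range or with a replicate CV above 15%.
4. Separate collection from assay. Freeze counted PBMC aliquots at a consistent time after the draw, having checked fresh against frozen. Extraction will become the bottleneck, so prepare 24 at once in a deep-well block and store single-use aliquots at -80°C. Try 2 to 5 million cells each, which 10 ml of blood should supply.
5. Make enough low, medium and high control extract for the whole study and run them on every plate. These let you track and correct day effects, with a CV of 10 to 12% a reasonable target.
6. Coat plates in batches once you've tested storage for two to four weeks, and reserve single lots of oligo and antibody. A plate washer should help precision. A directly read fluorescent label would remove the antibody steps, if sensitivity allows.

Before switching, run 20 to 30 pilot donors both ways. Rankings may shift if masking affected the pilot, so judge by proportionality and spike recovery, then lock the protocol. Balance age and sex across extraction batches and plates so that drift can't mimic ageing. Around 48 to 72 donors a week should then be realistic.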